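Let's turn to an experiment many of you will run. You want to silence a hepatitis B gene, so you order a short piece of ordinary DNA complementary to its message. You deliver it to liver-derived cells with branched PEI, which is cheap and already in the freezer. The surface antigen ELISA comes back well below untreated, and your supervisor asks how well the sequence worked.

Before answering, run an unrelated DNA in PEI, matching length, strandedness, backbone, dose and mixing ratio. At thirty to forty bases, such complexes can roughly halve surface antigen while targeting nothing, and viability and e antigen won't warn you. You need short DNA and polymer together to see it, so testing them separately, or substituting a plasmid, gives false reassurance.

Your answer is one minus the targeting signal divided by that control signal. This assumes the effects multiply, so show both against untreated cells. Then see whether your knockdown survives a change of carrier.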